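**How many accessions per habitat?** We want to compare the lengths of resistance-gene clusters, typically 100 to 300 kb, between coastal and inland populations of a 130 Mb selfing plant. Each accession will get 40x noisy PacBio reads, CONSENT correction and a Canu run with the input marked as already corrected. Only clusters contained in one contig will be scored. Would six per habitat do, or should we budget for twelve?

**Accepted answer:** Before counting replicates, notice that every sample passes through a program whose first stage has been swapped for someone else's. If the remaining stages cope badly with the substitute, all samples suffer alike, and replication can't average the damage away.

In your case the substitute is CONSENT, and the vulnerable quantity is contig length. Few clusters would be spanned, and those would tend to be the shortest, so a real habitat difference could disappear even with twelve accessions.

Feeding Canu these reads in place of its own corrected ones can lower NGA50 by a factor of roughly 13 to 30 on genomes like yours. Expect tens of kilobases, with up to about a third of the sequence absent. Canu's filters may be rejecting residual errors, but that is unconfirmed.

Budget computing time for Canu from raw reads, and pilot one real accession, since small or simulated tests can mislead. Include miniasm, which can do well with CONSENT reads, but run it raw with subsequent polishing too, as correction sometimes shortens its contigs. Pick the pipeline that spans your clusters accurately and approaches 130 Mb, and then settle the sample size.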